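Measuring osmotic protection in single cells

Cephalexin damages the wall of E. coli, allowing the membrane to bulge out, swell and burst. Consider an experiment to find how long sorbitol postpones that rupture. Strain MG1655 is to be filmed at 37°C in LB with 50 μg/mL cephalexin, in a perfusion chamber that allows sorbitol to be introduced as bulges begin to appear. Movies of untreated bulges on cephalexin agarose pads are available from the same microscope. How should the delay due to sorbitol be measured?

Measure the sorbitol-treated cells against a flow-only control, which is a run in the same chamber with everything retained except the sorbitol.

The pad movies cannot supply this baseline. A bulge on a pad lasts about three minutes, but under these conditions perfused bulges last longer on average even when nothing protective is added. A comparison with pads therefore combines the effects of the sorbitol and the chamber. Flow detaches some bulges, which can stay intact without growing, and this probably explains the longer lifetimes. Differences in confinement, medium renewal and drug delivery could also affect bulges that remain attached.

The procedure is as follows.

1. Divide one culture between treatment and control channels. Use the same flow rate and temperature, with cephalexin in both throughout.
2. Switch the medium in both at the same point. One receives LB with cephalexin and sorbitol, and the other receives LB with cephalexin alone.
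3. Time each bulge from its appearance to its rupture, using identical scoring rules.
4. Subtract the mean control lifetime from the mean treated lifetime. Enough sorbitol typically postpones rupture for tens of minutes, but only the part beyond the control belongs to the sorbitol.
5. To check your own apparatus, split one culture between a pad and the chamber, with the same medium and antibiotic and no sorbitol. A reproducible difference in lifetimes rules out pads as its control.
6. If the chamber gives longer lifetimes, first try scoring detachment as a separate outcome, since the survival of a free bulge is a different measurement from the survival of its parent cell. Note when each bulge separates, and give the detached fraction beside the lifetimes for every condition.

Separate scoring has not been shown to close the gap with pads. Include the flow-only channel from the first experiment, and report the protection relative to it.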